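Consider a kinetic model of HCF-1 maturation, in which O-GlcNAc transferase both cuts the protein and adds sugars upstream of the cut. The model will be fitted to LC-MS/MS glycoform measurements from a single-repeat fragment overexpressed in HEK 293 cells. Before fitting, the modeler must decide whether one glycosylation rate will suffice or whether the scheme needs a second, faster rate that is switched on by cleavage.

The customary way to estimate glycosylation without cleavage is to replace the cleavage-site glutamate, but that substitution itself lowers upstream glycosylation, probably by trapping the enzyme. Even glutamine or aspartate does this, so the fitted model would acquire a spurious activation step.

Obtain the baseline from a docking mutant, with repeat threonines 17, 19, 21 and 22 changed to alanine and glutamate 10 retained. This works because the upstream region recruits the enzyme independently. For confirmation, delete the entire recognition sequence in another construct. Match both to wild type in expression, and verify that they remain uncut.

Measure the mutants, wild-type precursor and cleavage product separately. For one shared upstream peptide, calculate each glycoform's fraction as its signal divided by the total for all forms, unmodified included. Expect the controls to be nearly identical to wild type.

Keep glutamate substitutions out of the fit. When the remaining distributions agree, model that peptide without a cleavage-activated rate.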